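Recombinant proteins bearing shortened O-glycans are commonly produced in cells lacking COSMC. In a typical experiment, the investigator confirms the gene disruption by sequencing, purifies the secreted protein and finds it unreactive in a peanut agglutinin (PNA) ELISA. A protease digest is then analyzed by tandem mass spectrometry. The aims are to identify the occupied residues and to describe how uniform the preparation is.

Include both Hex1HexNAc1 (+365.1322 Da) and HexNAc (+203.0794 Da) as variable serine and threonine modifications, in any combination up to full occupancy. These represent core 1 and Tn, respectively. Because COSMC encodes a chaperone, its loss leaves the synthase gene intact, and mass spectrometry may reveal minor core 1 in PNA-negative material. A search restricted to Tn overlooks these glycopeptides and exaggerates homogeneity.

Purification should rely on a tag or Jacalin, as the Tn-selective lectin VVA can mask core 1. For samples that retain sialic acid, signals at m/z 274.092 or 292.103 justify adding 291.0954 Da per NeuAc.

A core 1 assignment is supported by a 162.0528 Da increment over the all-Tn precursor and a fragment at m/z 366.140. Localization requires electron-transfer spectra, and relative intensities give only approximate abundances.

Residual core 1 is not reported consistently, so its presence should be tested in each preparation. Applications that cannot tolerate it call for disruption of the synthase gene, C1GALT1, followed by analysis of the product.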